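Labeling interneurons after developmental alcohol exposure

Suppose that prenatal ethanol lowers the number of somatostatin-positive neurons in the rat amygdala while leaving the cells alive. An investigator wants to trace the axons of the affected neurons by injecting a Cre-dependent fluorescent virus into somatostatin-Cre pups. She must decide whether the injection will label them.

Somatostatin staining cannot settle this. In neonatal mouse prefrontal cortex, prenatal valproate leaves extra neurons without detectable parvalbumin but with parvalbumin-driven Cre, and thus open to such viruses. Cre protein may linger after transcription stops, or a late-starting gene may make Cre before any marker is detectable.

Rat amygdala could differ, so stain about three exposed and three control pups at injection age for Cre, paired separately with somatostatin protein and transcript. If Cre counts fall, try injecting earlier. If they hold while more cells lack somatostatin, pilot the virus and trace the somatostatin-negative cells too, comparing them with controls.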